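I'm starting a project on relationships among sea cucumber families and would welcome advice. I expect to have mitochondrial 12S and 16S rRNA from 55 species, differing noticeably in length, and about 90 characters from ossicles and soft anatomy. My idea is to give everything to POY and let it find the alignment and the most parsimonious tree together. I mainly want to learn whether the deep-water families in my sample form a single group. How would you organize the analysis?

I would build in a test of whether that group depends on your morphological coding. In chelicerate SSU and LSU D3 analyzed by parsimony in POY 4.0, replacing the morphological matrix can change the implied alignment and remove a well-supported molecular clade, probably because nucleotides move to fit morphology. There, a protocol that fixes structurally aligned sites is quicker and, at equal costs, less sensitive to the matrix. Your animals and genes differ, so take this as grounds for checking. A single combined run would hide the problem.

Start by aligning against rRNA structural templates within families, then among them. Use Mfold on uncertain stretches and RNAalifold for consensus folds, and look for compensatory substitutions to confirm stems. Take care here, because errors will become permanent.

Enter the trustworthy regions as prealigned, using equal costs and treating gaps as a fifth state. Give each ambiguous region its own unaligned fragment, combining variable stem tips with their loops. Split non-homologous helices into different fragments, record helix presence as a single character, and omit nucleotides in novel helices.

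Now comes the comparison that matters most. Obtain a second morphological matrix, such as an independent coding, and run each matrix with and without constraints, at equal costs and with morphology weighted one. Also search sequences and morphology individually, to see which clades combining removes.

To explore other costs, change them only in the ambiguous fragments. Weight morphology by the ratio of molecular tree length under the new scheme to that under equal costs. Keep the scheme with the lowest (combined length − sum of separate partition lengths) / combined length, and report Bremer support. These helix, weighting and support choices work, but aren't known to beat others.

Disregard a small length advantage for unconstrained trees, since looser alignment is cheaper. Adopt the constrained tree if your comparison shows it to be at least as stable, without claiming that this proves accuracy, and treat the deep-water group as unsettled unless it survives both matrices.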